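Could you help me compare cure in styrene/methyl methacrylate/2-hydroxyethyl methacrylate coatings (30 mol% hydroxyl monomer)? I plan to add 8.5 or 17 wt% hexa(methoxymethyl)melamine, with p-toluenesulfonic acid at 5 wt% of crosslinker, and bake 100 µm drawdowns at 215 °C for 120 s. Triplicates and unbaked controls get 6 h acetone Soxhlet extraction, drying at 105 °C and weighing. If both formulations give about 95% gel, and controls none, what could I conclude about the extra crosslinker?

The main issue is how much gel fraction can still tell you at 95%. It measures whether chains are attached to the network, and a few links per chain are enough to make nearly all of them insoluble. Your copolymer has roughly 2.7 mmol of hydroxyl per gram, so a chain of, say, 20,000 g/mol carries about 50 hydroxyls. Taking the loadings on total solids, 8.5 and 17 wt% crosslinker supply roughly 0.5 and 1.2 methoxymethyl groups per hydroxyl. Even partial reaction at the lower loading would therefore tie in almost every chain, and your hot, acid-catalysed bake should achieve that. The remaining 5% could largely be short chains, catalyst and retained solvent. Crosslink density could differ by around twofold with little change in gel.

Attribution is a second issue. At 215 °C with acid, hydroxyethyl side groups can crosslink by transesterification or etherification, which an unbaked control cannot reveal. Melamine reactions are probably much faster over two minutes, so I would expect this to be a minor contribution. However, your catalyst also doubles with the crosslinker, from about 0.43 to 0.85 wt%, so any difference you later find would reflect both changes.

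You could conclude that baking produces a nearly fully insoluble network at both loadings, and that the extra crosslinker gives no detectable increase in gel fraction. You could not conclude that cure is equal or that the extra is wasted, and the 17 wt% film is probably more densely crosslinked. To compare them, measure the rubbery plateau modulus by dynamic mechanical analysis, or equilibrium solvent swelling of the extracted films. Hold acid constant on total solids and include a baked, acid-containing film without melamine. Shorter or cooler bakes would also bring gel fraction into a range where it can distinguish cure rates.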